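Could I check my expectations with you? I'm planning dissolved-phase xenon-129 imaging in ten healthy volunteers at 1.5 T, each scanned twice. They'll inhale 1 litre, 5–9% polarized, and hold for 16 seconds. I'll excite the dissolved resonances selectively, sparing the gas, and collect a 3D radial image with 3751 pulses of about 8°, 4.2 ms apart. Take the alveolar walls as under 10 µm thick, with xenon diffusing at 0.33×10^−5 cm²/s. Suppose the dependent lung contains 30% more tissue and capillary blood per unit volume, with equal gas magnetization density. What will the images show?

What jumps out is 3751 pulses on magnetization that doesn't recover. Each 8° pulse leaves cos 8°, or about 99%, so at 4.2 ms spacing an isolated pool would decay with a time constant of roughly 0.43 seconds. Your acquisition lasts 15.8 seconds, so that would be fatal if the dissolved xenon were isolated.

But it exchanges with the alveolar gas, which you're sparing. How quickly? For a 10 µm wall fed from both sides, the time constant is L²/(π²D), roughly 30 ms, and thinner walls refill faster. That's about seven pulses, costing only around 7% of the magnetization. So the walls stay nearly fully supplied, with the gas acting as a reservoir.

Will the reservoir last? Only about 1–2% of the xenon is dissolved at any moment. Consuming that at 2.3 per second drains the gas with a time constant of roughly 20–45 seconds. Add oxygen-driven relaxation, with a T1 around 20 seconds, and I'd estimate that a quarter to a third of the signal remains at the end. That's a manageable fade, particularly with radial views interleaved to spread it over all directions.

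The rapid pulsing actually helps with localization. Xenon carried away in blood loses its supply and is mostly saturated within a second, so the heart and large vessels should contribute little.

With equal gas magnetization density, then, signal follows the local volume of tissue and capillary blood. The denser regions drain their gas slightly faster, which trims the contrast a little.

You should get usable, coarse 3D images of the gas-exchanging parenchyma, with the dependent lung brighter by roughly 20–30%. In supine volunteers, that means signal increasing from front to back, and the gradient should recur on the second scan if posture and inflation are matched.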